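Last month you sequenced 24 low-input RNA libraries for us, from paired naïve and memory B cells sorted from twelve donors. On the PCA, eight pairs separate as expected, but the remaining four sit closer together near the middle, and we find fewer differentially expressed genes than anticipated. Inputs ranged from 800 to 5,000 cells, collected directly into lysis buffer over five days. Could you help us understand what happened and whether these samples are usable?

The eight well-separated pairs are probably usable, and the other four may be. My first suspicion is low library complexity from few cells or degraded RNA, though that needs checking against the QC data. Could you send us each sample's cell count, sort date and FCS files?

If those four have the lowest inputs, fewer detected genes and higher duplication, the cause is probably technical. Deeper sequencing rarely helps, so they would need remaking from leftover material or a new sort.

If complexity is normal but they share a sort day, suspect gating or cross-contamination, particularly as both members of each pair move inward. Compare TCL1A, IGHD and FCER2 for naïve cells with CD27, TNFRSF13B, IGHG1 and IGHA1 for memory. Both sets appearing in both fractions suggests mixing, and SNPs in the reads can reveal mixing between donors.

If neither fits, the donors may differ biologically, for example by having atypical B cells in both gates. Raised ITGAX, FCRL5 and TBX21 would support that, and I would keep those pairs.

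For now, analyse with donor and cell type in the model, with and without the four pairs. Similar fold changes support keeping them, but exclude samples only for an independent QC failure, never for PCA position alone. For any repeats, collect equal numbers, ideally 2,000 or more, and freeze lysates immediately.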